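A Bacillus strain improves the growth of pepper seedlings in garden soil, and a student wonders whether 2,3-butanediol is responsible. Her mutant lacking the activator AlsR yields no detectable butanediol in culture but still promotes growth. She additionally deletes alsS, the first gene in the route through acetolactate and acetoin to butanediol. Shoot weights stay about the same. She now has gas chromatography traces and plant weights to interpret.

Question 1. Has she excluded butanediol?

No. Neither mutation removes BdhA, which reduces acetoin to butanediol. If soil neighbors supply acetoin, both mutants might make the product around roots while making none alone. She has shown only that alsS is dispensable in this background.

Question 2. Which experiments would be informative?

She should delete bdhA in frame in the alsR background and compare alsR, alsR alsS and alsR bdhA in the same soil. She should also culture each with and without noninhibitory acetoin, measuring butanediol and growth promotion. Solvent and acetoin-only controls matter because acetoin can itself affect plants. Feeding also reveals whether another enzyme substitutes for BdhA.

Question 3. What would implicate an outside precursor?

Only the bdhA deletion would weaken growth promotion, and feeding would restore production only in the other two strains. Production in soil would still be an inference, so she should complement bdhA, compare colonization and measure both compounds there. If blocking conversion leaves growth promotion intact, the strain's butanediol is probably dispensable in that soil.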